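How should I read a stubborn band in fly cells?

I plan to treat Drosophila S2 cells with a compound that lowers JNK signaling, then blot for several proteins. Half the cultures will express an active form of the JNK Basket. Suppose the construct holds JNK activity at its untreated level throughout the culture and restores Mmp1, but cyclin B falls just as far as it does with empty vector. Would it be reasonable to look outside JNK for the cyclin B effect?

Best answer: The usual reading assigns an unrescued protein to another pathway, and its flaw is that the protein can depend on an isoform you never supplied. That happens in cultured pancreatic cancer stem-like cells, where active JNK1 fails to protect survivin from dexamethasone and survivin depends mainly on JNK2.

Your cells come from Drosophila, however, and Basket is the fly's only JNK. By restoring its activity, you restore the whole family's, leaving no second member to account for cyclin B. Go ahead and look outside JNK for the cause of that fall.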